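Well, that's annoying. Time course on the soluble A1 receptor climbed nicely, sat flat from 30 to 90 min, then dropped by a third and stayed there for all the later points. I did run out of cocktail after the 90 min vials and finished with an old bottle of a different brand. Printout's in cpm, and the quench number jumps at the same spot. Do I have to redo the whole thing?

No, you can almost certainly rescue it. A step that coincides with the change of scintillation cocktail and a jump in the quench number points to lower counting efficiency, and your binding probably stayed flat. Keep the vials and convert everything to dpm.

- If the counter has a quench curve for your isotope, reprocess or recount in dpm mode. This is quickest, though a curve made in one cocktail may not fully correct another.
- For a firmer correction, count a few vials from each group, add a small, known amount of standard or tracer giving at least ten times their counts, and recount. The gain in cpm divided by the dpm added is the efficiency. Divide each group's original cpm by its own efficiency.
- If the vials are gone, count equal tracer aliquots in both cocktails with your usual sample volume and use the ratio. You'll need to borrow or buy some of the first brand.

Before recounting, look for cloudiness or two layers in the later vials, since quench curves can't correct phase separation. If you see either, add more cocktail, shake until clear and rest them in the dark.

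Correct totals and blanks separately before subtracting. If the step disappears, use the whole curve and note the correction. If it survives, repeat just a few points either side of 90 minutes in one cocktail.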